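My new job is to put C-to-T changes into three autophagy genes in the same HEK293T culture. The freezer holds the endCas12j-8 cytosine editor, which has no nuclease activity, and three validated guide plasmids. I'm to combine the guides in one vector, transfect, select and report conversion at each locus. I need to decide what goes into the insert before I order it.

My instinct is to flank every guide with something that cuts it free. After all, Cas12j relies on RuvC for array processing in vitro, and this protein's RuvC is dead. But I'd be designing for a purified reaction. In transfected HEK293T cells, this editor handles three sites with nothing between the spacers except direct repeats, so I can skip that extra cloning.

I'll use one U6 promoter and put a repeat ahead of each spacer. Do I need anything on the end? A terminal HDV ribozyme gives editing about level with separate guides. The array also edits efficiently without it, though I can't assume it loses nothing.

The freezer plasmids give me a way to check. I'll mix all three and run them beside the array, holding editor DNA and total guide DNA constant. A consistent shortfall at any target base will tell me that the array costs efficiency at that position.

I'd keep the HDV ending if the brief were to match separate guides. The brief is three edited loci from one vector, so I'm ordering it bare.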